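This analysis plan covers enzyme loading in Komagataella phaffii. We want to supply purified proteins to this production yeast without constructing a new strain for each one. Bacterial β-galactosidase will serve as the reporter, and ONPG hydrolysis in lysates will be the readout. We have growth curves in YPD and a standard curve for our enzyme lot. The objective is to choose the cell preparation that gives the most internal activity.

The primary comparison will be suspension buffer: salt-free 10 mM MES, pH 6.0, against PBS, each at early and mid-log phase in independent YPD cultures.

Cells will retain their walls. Although the reporter's size suggests spheroplasting, the peptide carrier Xfect loads Saccharomyces cerevisiae and Candida utilis similarly with or without that laborious, weakening step. Early-log cells in MES, by contrast, can more than double activity in C. utilis. This guidance rests on few strains, so we will check wall removal in K. phaffii if all four conditions remain at background.

For each reaction, 5 µg of enzyme will be complexed with Xfect for 30 minutes at room temperature, then incubated for 60 minutes with cells at 4 × 10⁷ per mL. Washed cells will receive 1% trypsin in PBS for five minutes at 37°C before rewashing and lysis.

We will convert OD420/(minutes × assay volume in mL × OD600) using the standard curve and subtract matched peptide-free controls. Free enzyme assayed in both buffers will distinguish altered catalysis from improved delivery.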